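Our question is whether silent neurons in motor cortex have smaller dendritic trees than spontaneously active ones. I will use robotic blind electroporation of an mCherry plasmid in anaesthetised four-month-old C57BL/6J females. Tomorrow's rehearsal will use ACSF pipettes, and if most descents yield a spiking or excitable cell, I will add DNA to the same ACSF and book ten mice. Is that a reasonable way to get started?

A successful rehearsal would wrongly suggest that you are ready to label cells. ACSF finds neurons in mouse motor cortex, but plasmid electroporation with it leaves them unlabelled. Labelling works with potassium gluconate internal solution.

Yours should contain 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Pass it through a 0.2 µm filter after adding mCherry plasmid (0.1–0.2 µg/µl) and Alexa-594 (250 µg/ml). Replace the ACSF with this mixture tomorrow and for all ten mice.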